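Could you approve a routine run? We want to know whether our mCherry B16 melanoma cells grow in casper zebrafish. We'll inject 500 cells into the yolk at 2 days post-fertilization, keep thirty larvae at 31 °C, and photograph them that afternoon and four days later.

Your two photographs leave a gap in which a change could come and go. When a signal is removed faster than it is renewed, waiting makes the response look smaller. Antibiotics shift the bacteria in fish-tank water, for example, yet soon after dosing the water can resemble controls, possibly because it is being replaced.

Your larvae may do the removing. B16 burden can reach about 170% by day 3 and plunge by day 4. Dexamethasone prevents this, suggesting immunity. You could wrongly conclude that nothing grew.

Labs get mixed results, though, and yolk grafts can also idle or dwindle despite growing elsewhere. Before the full run, pilot yolk against perivitelline space at 31 °C, imaging daily. If you find a peak, report peak/start for growth and final/peak for persistence. If you don't, report final/start.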